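A method that retrieves some sequences better than others can make common things look absent, and running it harder leaves the distortion intact. Today's reading gave me two examples.

Bacterial genomes assembled from short unpaired reads can be almost full length while lacking many of their transfer RNA genes. These sit in repeats too long for a read to bridge, so extra coverage doesn't restore them.

In reptile blood, primers designed for the parasite Hepatozoon favour its relative Schellackia. When both are present, the relative's product takes over, and the sequence looks like a tidy single infection. The mechanisms differ, but neither result betrays its omissions.

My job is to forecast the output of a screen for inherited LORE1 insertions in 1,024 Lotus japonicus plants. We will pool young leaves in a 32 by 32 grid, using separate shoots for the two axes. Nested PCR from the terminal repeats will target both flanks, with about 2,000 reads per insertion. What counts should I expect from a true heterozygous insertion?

That average covers thousands of different templates sharing a reaction, and tells me little about any one. Efficient junctions could dominate as Schellackia does, while generous coverage conceals the losses as it does for the RNA genes. If I promised two ends at about 1,000 reads each, we might reject many true insertions.

For maize Mutator, counts span hundreds of times, roughly a quarter of sites can be one-ended, and each insertion still gives similar counts in different pools. I can only suspect that pattern for LORE1, so I will forecast a broad spread without a percentage.

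Unlike the assembler, I may not need another technology, because either end can locate an insertion. I will call sites above unrelated-pool background in one row and one column, whatever their abundance. Among these I will measure end bias, check that normalized row and column counts correlate, and test faint, one-ended calls in offspring.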